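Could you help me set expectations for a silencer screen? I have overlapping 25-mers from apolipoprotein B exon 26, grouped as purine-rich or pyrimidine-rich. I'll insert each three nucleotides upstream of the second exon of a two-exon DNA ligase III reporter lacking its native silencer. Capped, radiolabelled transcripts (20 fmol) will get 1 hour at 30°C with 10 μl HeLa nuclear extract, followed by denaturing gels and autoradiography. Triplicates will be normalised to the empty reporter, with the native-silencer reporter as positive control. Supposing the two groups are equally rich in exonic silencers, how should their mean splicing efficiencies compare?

Equal silencer content would predict similar means if the inserts were being tested as exon sequence. However, three nucleotides upstream of the second exon is inside the intron, between the polypyrimidine tract and the YAG that ends it. Could that position create apparent silencing by itself?

It could, and it would treat your two groups very differently. Each insert pushes the native tract and branch point 25 nucleotides away from the acceptor AG and becomes the sequence immediately preceding it. A pyrimidine-rich insert largely extends the tract, so it will often preserve U2AF binding and splicing. A purine-rich insert separates the tract from the AG, weakening recognition of the site. It is also likely to introduce earlier AGs that can capture the second step and give slightly longer products.

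Normalising to the empty reporter divides both groups by the same number, so the bias remains. The positive control only shows that the extract supports silencing.

To measure exonic silencing, move the inserts into the second exon, ideally where the native silencer sat, and include neutral 25-mers for comparison. If you meant three nucleotides into the exon, confirm that on the construct map.

As described, expect the purine-rich group to have a lower mean splicing efficiency than the pyrimidine-rich group, probably markedly so, even though they are equally rich in exonic silencers.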